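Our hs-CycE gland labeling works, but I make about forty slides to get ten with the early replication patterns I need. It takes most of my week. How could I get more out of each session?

I'd tighten the timing first, starting with a 35 °C shock if you use 37 °C. The hotter shock scatters S phase entry, probably because cells recover unevenly from a transcription block.

1. Use uncrowded larvae from two-hour egg collections, shortly before pupation. Younger glands are still endocycling and contribute late patterns.
2. Heat shock for 30 minutes in prewarmed tubes in a 35 °C water bath, then recover at room temperature. Stagger batches so that dissection delays don't add recovery time.
3. Expect early patterns about 70 to 90 minutes after the shock. Stocks may differ, so run one time course, starting ten-minute labeling pulses every ten minutes from 60 to 100. Adopt the earliest time when nearly all nuclei show early patterns.
4. Check two slides per batch before staining the rest, and stain only spreads that look good under phase contrast.

If yield stays low, put several glands on each slide and bank fixed slides for one staining day.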